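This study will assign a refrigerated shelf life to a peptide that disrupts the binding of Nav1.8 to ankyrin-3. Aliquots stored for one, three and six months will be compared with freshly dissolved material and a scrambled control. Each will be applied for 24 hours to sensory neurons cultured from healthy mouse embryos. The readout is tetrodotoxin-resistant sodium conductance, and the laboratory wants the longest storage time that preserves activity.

A quick comparison in resting cultures would make fresh and degraded aliquots look alike, suggesting either perfect stability or universal failure. Even intact peptide lowers conductance measurably only once neurons are sensitized or injured.

**Required condition.** After peptide pretreatment, each test coverslip will receive 250 µM 8-Br-cAMP for 30 minutes at 37°C, immediately before a short, fixed recording window. Smaller scramble and fresh-peptide groups will remain unstimulated.

**Validity.** Stimulation must increase scramble conductance, and fresh peptide must lower stimulated conductance. Otherwise the run will be repeated without judging any aliquot.

**Estimation.** Conductance will be calculated as peak current density/(Vtest − Vrev). Each storage time will be compared with same-day stimulated scramble, adjusting for culture and multiple comparisons.

**Decision.** A pilot will set sample size and the minimum acceptable reduction, since prior evidence is slight. An aliquot is active if its confidence interval shows a reduction, fails if the interval excludes that minimum, and is otherwise retested. Shelf life will extend through the last consecutive time point whose reduction reaches the minimum.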